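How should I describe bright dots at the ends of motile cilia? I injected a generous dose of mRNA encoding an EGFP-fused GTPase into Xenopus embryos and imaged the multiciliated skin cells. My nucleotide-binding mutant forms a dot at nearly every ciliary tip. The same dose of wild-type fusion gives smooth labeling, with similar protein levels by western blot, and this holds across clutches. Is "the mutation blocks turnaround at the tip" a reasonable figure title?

Remake both constructs with an unrelated monomeric tag, such as mCherry, and repeat the comparison before using that title. Keep the vector, linker and fusion end unchanged.

EGFP can pair weakly with itself, possibly trapping protein where it gets concentrated. Your mutant may be the only version that gets concentrated enough. A smooth wild type and matched westerns cannot exclude that, and every clutch received the same tag. This explanation is unproven, but dependence on the tag is easy to test.

Check that the red wild type retains function, then express all four at similar levels. Trace cilia from base to tip and calculate (mean tip − background)/(mean shaft − background). Even labeling gives roughly one. You want a mutant excess in both colors that outweighs differences between clutches.

If you get it, examine turnaround using two-color kymographs with a transport marker. Otherwise, describe the dots as a likely tag artifact, and use monomerized EGFP to check which color was misleading. Meanwhile, title the figure "The overexpressed mutant EGFP fusion accumulates at ciliary tips."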